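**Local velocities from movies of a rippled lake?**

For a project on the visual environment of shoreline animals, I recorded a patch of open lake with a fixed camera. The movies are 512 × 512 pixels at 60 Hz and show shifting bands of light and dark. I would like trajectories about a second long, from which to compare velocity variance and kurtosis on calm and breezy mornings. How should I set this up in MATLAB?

**Best answer**

Most people would start with a Kanade-Lucas-Tomasi tracker and shrink its window, reasoning that a deforming surface needs a local measurement. Unfortunately, one ripple looks much like another. Even the default 31 × 31 window with three pyramid levels can leap to a false match, inflating both statistics you want.

Go much larger instead:

```matlab
tracker = vision.PointTracker('BlockSize',[129 129], ...
    'NumPyramidLevels',1,'MaxBidirectionalError',8);
```

The big window takes in many ripples, while the single level restricts the search. The 8-pixel forward-backward tolerance matters too, because the 0.25 pixels suitable for solids can eliminate most water tracks.

Seed minimum-eigenvalue features on many frames and follow each set 32 frames forward and backward. Difference successive positions and subtract the mean velocity pooled across trajectories.

These numbers were tuned qualitatively on a few movies. Try widths of 31, 65 and 129 on one clip, checking overlays, spikes and track survival, and go smaller only if jumps remain equally rare. Your result will be spatially smoothed image motion, which need not equal the water's velocity.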